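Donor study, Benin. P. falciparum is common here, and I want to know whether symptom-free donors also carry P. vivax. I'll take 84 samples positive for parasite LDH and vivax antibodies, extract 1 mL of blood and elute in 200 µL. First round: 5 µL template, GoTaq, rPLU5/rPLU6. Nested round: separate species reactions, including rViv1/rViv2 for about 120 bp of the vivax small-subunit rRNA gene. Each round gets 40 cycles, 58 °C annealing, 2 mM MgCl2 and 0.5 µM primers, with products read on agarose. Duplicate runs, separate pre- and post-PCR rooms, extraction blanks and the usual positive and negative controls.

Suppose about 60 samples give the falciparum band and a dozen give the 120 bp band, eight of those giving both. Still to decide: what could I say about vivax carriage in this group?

The first round enriches Plasmodium small-subunit rRNA genes, and the second uses primers matching species-specific sequences inside that product. A clean 120 bp band therefore requires both vivax primers to bind at the right spacing.

With 80 cycles in total, could falciparum or human DNA produce it? These primers match both poorly, as they do malariae and ovale, and 58 °C is their normal annealing temperature. My numbers also argue against it. About 52 falciparum-positive samples give no vivax band, and four vivax bands appear without falciparum. The band is about as common with falciparum (8/60, 13%) as without it (4/24, 17%), whereas cross-priming would tie the two together. Human DNA is in every extract, yet 72 are negative. With agreeing duplicates and clean blanks, I can read these bands as vivax.

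I could report P. vivax DNA in 12 of 84 selected symptom-free donors, or 14% (95% confidence interval roughly 8–24%), with eight also carrying P. falciparum. Parasite DNA clears from blood far sooner than antibodies do, so this indicates current or very recent infection. Because I selected for LDH and antibody positivity, the percentage applies to this subgroup and is not the prevalence among all Beninese donors. Within the group, asymptomatic vivax carriage occurs in about one donor in seven, mostly as mixed infection.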